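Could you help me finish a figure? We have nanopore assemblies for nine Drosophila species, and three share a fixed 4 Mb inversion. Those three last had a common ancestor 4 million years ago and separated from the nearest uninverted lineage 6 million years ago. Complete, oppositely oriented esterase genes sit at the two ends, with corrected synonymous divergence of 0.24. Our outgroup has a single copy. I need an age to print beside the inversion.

Most people would divide 0.24 by twice the neutral rate of 0.011 per million years and print 11 million. That dates the esterase duplication. An inversion can later separate tandem copies, mimicking staggered breaks even with a single-copy outgroup, and this is no remote possibility.

1. Print 4 to 6 million years, from your carriers, noting that ancestral polymorphism could make it older.
2. Check the closest noncarriers for adjacent esterases, and confirm their relationship with a gene tree.
3. Plot the duplication separately with its uncertainty, as only an approximate ceiling for the inversion.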